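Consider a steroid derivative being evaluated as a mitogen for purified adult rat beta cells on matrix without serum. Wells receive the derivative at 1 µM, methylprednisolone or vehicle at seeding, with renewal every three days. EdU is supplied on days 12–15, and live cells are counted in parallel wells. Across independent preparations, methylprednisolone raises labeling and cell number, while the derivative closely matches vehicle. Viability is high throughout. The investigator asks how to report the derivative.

A hasty verdict of "inconclusive because the cultures were old" would throw away a valid negative result. That verdict belongs to experiments in which glucocorticoid exposure begins late. Adult rat beta cells under these conditions can lose their proliferative response by day 6 without dying, so a compound first added then may fail even though it is active.

Here, exposure began at seeding and was maintained. Only the measurement came late, and cells treated continuously from an early start keep entering the cycle for about two weeks. The methylprednisolone wells also show that these preparations could respond and that the assay could detect it.

The analysis therefore proceeds normally. Calculate the EdU-positive fraction for each condition, and divide final live counts by the matching vehicle counts and by baseline counts where available. Summarize the effects with confidence intervals, treating each preparation as one replicate. Report that the derivative produced no detectable increase in labeling or cell number at 1 µM over days 0–15. The conclusion applies to that concentration and culture system, and no repeat with a different start day is needed.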